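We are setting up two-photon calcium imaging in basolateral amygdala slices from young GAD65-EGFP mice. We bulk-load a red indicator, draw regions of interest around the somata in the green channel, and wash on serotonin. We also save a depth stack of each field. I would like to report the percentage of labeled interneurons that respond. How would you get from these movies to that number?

Establish what each imaged cell is before calculating anything. The line's cortical selectivity breaks down in this nucleus, where perhaps one green neuron in three is a principal cell, so your percentage would blend two classes. Fix the slices, probe for Slc17a7 and Gad1, and match cells to your stacks. Divide responding Gad1-positive green cells by all imaged Gad1-positive green cells, listing excitatory and unmatched cells separately. Evidence for the one-in-three figure is slim, so also measure the Slc17a7-positive fraction of green cells in sections from several animals.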